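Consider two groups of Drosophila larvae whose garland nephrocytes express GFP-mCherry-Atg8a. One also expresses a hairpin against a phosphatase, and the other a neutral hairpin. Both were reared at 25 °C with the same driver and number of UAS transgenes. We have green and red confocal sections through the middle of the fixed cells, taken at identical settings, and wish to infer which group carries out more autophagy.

Start with what sets the amount of reporter in a cell. In a simple model, it is made at rate s and removed at rate kC, where C is its concentration and k increases with autophagy. At steady state, s = kC, so C = s/k.

The number of visible vesicles equals their formation rate multiplied by how long they stay fluorescent. That time appears to be very short in nephrocytes, so even vigorous autophagy can leave little to count. Cleaved mCherry may persist and clump, which makes red area and colour ratios unreliable too.

GFP, however, roughly follows C. With equal production, greater k therefore means a darker cell. Measure mean GFP within each complete cell outline, subtract background, average per animal, and calculate:

R = animal mean / mean of control animals.

An R below one suggests more autophagy. Compare groups using animals as replicates.

R is not a calibrated degradation rate, since synthesis and cell size also affect it. Rapid turnover is itself an inference, and experience across laboratories is mixed. Test the model's predictions yourself: Tor RNAi should give R below one, and Atg5 RNAi should give R above one.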